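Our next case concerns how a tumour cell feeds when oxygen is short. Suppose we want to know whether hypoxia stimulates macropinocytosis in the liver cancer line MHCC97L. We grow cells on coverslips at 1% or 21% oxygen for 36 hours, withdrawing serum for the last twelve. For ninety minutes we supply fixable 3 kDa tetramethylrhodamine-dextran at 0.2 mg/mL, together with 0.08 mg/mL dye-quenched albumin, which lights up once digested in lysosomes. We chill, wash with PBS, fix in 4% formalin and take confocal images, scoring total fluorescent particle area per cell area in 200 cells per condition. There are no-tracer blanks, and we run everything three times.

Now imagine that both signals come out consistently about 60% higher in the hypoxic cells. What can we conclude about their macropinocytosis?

We first ask by which routes each tracer can enter a cell. Macropinosomes are large, from about 0.2 to several micrometres across, and assays gain their selectivity by using a bulky tracer, usually 70 kDa dextran, that favours them over small vesicles. Our 3 kDa dextran is only around 3 nanometres across and readily enters clathrin-coated pits and other small carriers as well. Over ninety minutes, these routes deliver it to the same late endosomes and lysosomes, so total particle area cannot tell us how it arrived.

Does the albumin settle the matter? It can also enter by receptor-mediated endocytosis, and its fluorescence depends on lysosomal digestion as well as uptake. A general rise in endocytosis could therefore lift both signals together. This is a realistic alternative, since hypoxia alters membrane traffic broadly, and the smaller routes could carry enough tracer to account for a 60% increase. Our blanks and repeats establish that the difference is real, but cannot identify its route.

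To do that, we would repeat the experiment with 70 kDa dextran, using a pulse of about thirty minutes and scoring large vesicles. We would also test whether EIPA, backed by Rac1 or PAK1 inhibition, removes the hypoxic increase while sparing transferrin uptake.

For now, we can conclude that hypoxic cells accumulate more fluid-phase tracer and digest more external albumin. Increased macropinocytosis is a plausible cause, but this experiment does not establish it.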